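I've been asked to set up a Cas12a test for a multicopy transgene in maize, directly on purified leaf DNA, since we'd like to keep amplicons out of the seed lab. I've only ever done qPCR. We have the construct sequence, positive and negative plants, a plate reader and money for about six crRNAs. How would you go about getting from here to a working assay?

I'd pool several crRNAs with LbCas12a, but check the numbers first because sensitivity will be marginal. With ten copies per diploid genome, 500 ng of maize DNA in 20 µL gives about 80 fM target, while a single guide typically needs around a picomolar. Estimate your copy number by qPCR outside the seed lab.

- Order six guides with 20 to 23 nt spacers beside TTTV PAMs in the repeated sequence. Choose nonoverlapping sites with little predicted folding and no close maize matches.
- Favour seeds (the first eight spacer bases) with five or more purines, low GC and few uracils. Background DNA stalls Cas12a at sites with a PAM and matching seed, and these guides tend to be slowed least. This AsCas12a rule may not hold for your enzyme and scarce target, so let the ranking below decide.
- Start with 50 nM enzyme, 60 nM total crRNA and 500 nM quenched FAM ssDNA reporter in buffer containing 10 mM magnesium. Preassemble enzyme and guide for 15 minutes.
- Read 20 µL reactions in a sealed black 384-well plate at 37 °C every two minutes for two hours.
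- Rank guides on diluted plasmid or synthetic target in negative maize DNA at your working concentration, then pool the fast ones with low background. Keep this template out of the seed lab too.
- Try 100, 300 and 1,000 ng of plant DNA, since excess DNA can inhibit.

Score slopes, setting the cutoff three standard deviations above your negative plants, then validate blind against qPCR. Include wells without crRNA to reveal nuclease contamination.

If positives and negatives still overlap after trying a longer reporter, use sealed-tube qPCR or LAMP in another room.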